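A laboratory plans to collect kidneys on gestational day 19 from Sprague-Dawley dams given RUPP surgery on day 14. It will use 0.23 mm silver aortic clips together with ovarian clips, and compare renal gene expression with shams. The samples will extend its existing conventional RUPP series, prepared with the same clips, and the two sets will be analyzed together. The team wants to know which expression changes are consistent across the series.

**1. When would this clip be a poor choice?**

It would be a poor choice if the work required an initial aortic flow reduction of 35–40%, or normally perfused hindquarters. In this preparation, the clip lowers downstream flow by about 85% as soon as it is placed.

**2. Does that create a problem for this project?**

No. The new samples extend a conventional RUPP series, so they must come from the same operation. Whatever accounts for the steep early fall, it belongs to the model in both sets. Switching to a wider gap, or to uterine and ovarian clips alone, would mean pooling different models.

**3. How should the team proceed?**

It should match the earlier clip positions, anesthesia and timing, include concurrent shams, and monitor hindlimb function after surgery. It should collect kidneys on day 19 as before and account for batch in the analysis. The report should describe the initial restriction as severe. The team should keep its 0.23 mm clips and operate as planned.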